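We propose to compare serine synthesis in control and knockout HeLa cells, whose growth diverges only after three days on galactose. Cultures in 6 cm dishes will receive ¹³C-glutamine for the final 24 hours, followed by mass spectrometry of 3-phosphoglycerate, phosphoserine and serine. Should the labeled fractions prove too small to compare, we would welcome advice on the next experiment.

Review. You have picked the tracer because the culture already contains that nutrient. But a label that barely reaches a pathway's entrance can reveal little about later steps, and waiting need not help. Glutamine labels 3-phosphoglycerate weakly even over 72 hours, so a longer incubation could still leave a defective line looking normal.

Your fallback should be glucose, and I would promote it to first choice. A block that develops over days on galactose can remain visible through minutes of exposure. After the three days, spike concentrated [U-¹³C₆]glucose into the existing medium, at the lowest dose that labels 3-phosphoglycerate well. Extract triplicate dishes at 10 and 30 minutes. If that precursor labels similarly in both lines, less M+3 phosphoserine and serine in the knockout points to a block downstream of it.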